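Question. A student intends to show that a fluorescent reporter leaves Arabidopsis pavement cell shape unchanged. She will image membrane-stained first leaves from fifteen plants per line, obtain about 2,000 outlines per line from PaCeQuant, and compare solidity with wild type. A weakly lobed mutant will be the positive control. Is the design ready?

Model answer. The claim concerns all cells, but the data concern those successfully detected. When passage through a step depends on the property measured, the output is unrepresentative. Similarly, filtering wound fluid without surfactant or acid understates its peptide diversity, probably because bound peptides stay behind.

PaCeQuant can under-detect large, highly lobed cells, probably through failed segmentation. A reporter that increased lobing might therefore be declared harmless. Large numbers cannot help, and the control proves sensitivity only to decreases.

She should add semi-manual outlines of cells chosen independently of the program. Working blind, she should trace all complete, in-focus cells on each image's diagonal, at least 60 per line in each of two or three replicates. With plants as the statistical units, this sample's confidence interval must exclude a meaningful effect before she claims no change.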